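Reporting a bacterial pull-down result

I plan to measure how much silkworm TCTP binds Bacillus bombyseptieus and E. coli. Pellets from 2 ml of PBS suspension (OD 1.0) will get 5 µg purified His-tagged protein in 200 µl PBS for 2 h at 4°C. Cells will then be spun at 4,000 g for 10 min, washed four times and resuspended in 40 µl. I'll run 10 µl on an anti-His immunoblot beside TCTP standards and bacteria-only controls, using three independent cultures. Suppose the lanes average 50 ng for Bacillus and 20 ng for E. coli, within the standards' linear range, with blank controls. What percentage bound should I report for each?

Each lane contains 10 µl of a 40 µl suspension, or one quarter of the recovered material. The Bacillus pellet therefore holds 4 × 50 = 200 ng of TCTP, and the E. coli pellet holds 4 × 20 = 80 ng. The input in each case is 5,000 ng.

One possible distortion is free protein carried over with the pellet. Even if a tenth of the liquid remained after every spin, the initial separation and four washes of similar volume would leave roughly 0.05 ng, far below either result. The bacteria-only blanks also exclude cross-reacting bacterial proteins as the source of the bands.

Those blanks cannot reveal TCTP that sediments or sticks to the tube without bacteria. About 1 to 2% of the input would have to survive washing and reach the final sample to explain the smaller signal. However, TCTP is a small, normally very soluble protein, and 25 µg/ml in cold PBS with a 4,000 g spin gives little reason to expect that much precipitate. Adsorbed protein would also tend to stay on the wall when the cells are resuspended. A protein-only tube would be a simple confirmation, but there are no grounds here for subtracting a background.

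Washing can remove weakly bound protein and some cells, so the measurement describes what is retained through the procedure and may understate binding at equilibrium. That affects the wording of the result without changing the calculation.

The values to report are 4.0% for B. bombyseptieus (200/5,000) and 1.6% for E. coli (80/5,000), described as the percentage of input TCTP recovered with the bacteria after four washes, with the spread across the three cultures. Bacillus retained 2.5 times as much at matched optical density, which need not mean 2.5 times the affinity or the binding per cell.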